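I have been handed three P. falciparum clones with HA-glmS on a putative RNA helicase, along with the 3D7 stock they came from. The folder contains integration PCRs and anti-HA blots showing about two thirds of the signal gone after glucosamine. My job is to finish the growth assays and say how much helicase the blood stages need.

I should put 3D7 into every experiment and measure the helicase without relying on HA. The existing blots show that the switch responds, but the insertion may have moved the starting level. If it tripled expression, losing two thirds would merely restore normal. There is too little evidence to predict the size or direction of a shift at my locus.

I will grow parent and clones with and without glucosamine, in three biological replicates, following growth for at least three cycles. Harvests must match by stage, since editing may change cycle length.

I want a native-protein antibody or targeted mass spectrometry. Failing those, I will use efficiency-corrected RT-qPCR in the unaltered coding region and label it a proxy.

From normalised values, I will report B = untreated clone / untreated parent, r = treated clone / untreated clone, and W = B × r, each with uncertainty. Glucosamine should leave 3D7 unaffected.

High B with slow growth that improves on treatment would suggest overexpression. With W near one, I would need deeper depletion or conditional deletion to answer the question.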